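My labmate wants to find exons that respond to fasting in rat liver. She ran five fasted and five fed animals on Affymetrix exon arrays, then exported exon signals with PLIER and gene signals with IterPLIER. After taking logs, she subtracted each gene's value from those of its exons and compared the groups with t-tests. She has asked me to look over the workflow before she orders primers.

Have her recompute both exon and gene signals with RMA before choosing any primers. Subtraction removes expression only when both estimates respond to it equally, and IterPLIER tends to report larger changes than PLIER does for exons. Genes that fasting turns up will therefore seem to skip exons, while genes it turns down will seem to include them. Tighter p-values will not help. With the new log2 values, she should calculate exon change minus gene change, plot it against gene change, and confirm that the correlation is close to zero.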